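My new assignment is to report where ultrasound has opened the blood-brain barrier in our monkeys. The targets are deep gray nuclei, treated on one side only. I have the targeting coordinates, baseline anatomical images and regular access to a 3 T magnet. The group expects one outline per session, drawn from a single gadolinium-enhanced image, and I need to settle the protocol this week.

Above all, I must acquire that image with T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), at TR 700 ms, TE near 6.4 ms and 0.5 mm isotropic resolution.

My reasoning is that I face two problems. Patchy leakage is hard to see against MPRAGE's strong gray-white contrast, and the blood will still be carrying gadolinium. Spoiled gradient echo addresses only the first, so I might count vessels as opened tissue. The spin echo train also drains signal from flowing blood while stationary leakage remains visible.

The rest is consistency. I will collect anatomy first, inject 0.1 mmol/kg, and keep the same sonication-to-injection and injection-to-scan intervals once piloted. Then I will align the images and contour enhancement wherever the beam passed. Big vessels should look dark, and the opposite nucleus should lack similar spots. Sluggish veins and choroid plexus could still fool me, so every candidate gets three views.

The evidence is thin and experience elsewhere is uneven. Before committing, I will run both this and gradient echo in alternating order and compare contrast-to-noise.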